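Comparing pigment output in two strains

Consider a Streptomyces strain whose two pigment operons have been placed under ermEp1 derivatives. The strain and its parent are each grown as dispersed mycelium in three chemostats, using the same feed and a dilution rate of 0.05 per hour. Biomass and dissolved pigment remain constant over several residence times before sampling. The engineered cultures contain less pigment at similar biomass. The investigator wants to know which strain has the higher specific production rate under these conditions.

The important detail is that both strains were sampled at steady state. Constant biomass and pigment concentrations mean that production is balanced by removal, whenever that production first began.

Batch cultures require more caution. There, replacing native promoters with nominally constitutive ermEp1 derivatives can postpone production by about half a day and extend it by days. A harvest chosen for the parent may catch the engineered strain partway through its run, so each needs a full time course. In these chemostats, a later sample would give the same concentration, and the ordinary mass balance applies.

For a stable pigment absent from the feed, calculate q = D × P / X, where D is the dilution rate, P is the pigment concentration and X is the dry biomass concentration. Calculate q for each vessel, then compare the strain means with a confidence interval, treating vessels as the replicates. If the difference exceeds the uncertainty, conclude that the engineered strain produces pigment more slowly in this medium at this dilution rate.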